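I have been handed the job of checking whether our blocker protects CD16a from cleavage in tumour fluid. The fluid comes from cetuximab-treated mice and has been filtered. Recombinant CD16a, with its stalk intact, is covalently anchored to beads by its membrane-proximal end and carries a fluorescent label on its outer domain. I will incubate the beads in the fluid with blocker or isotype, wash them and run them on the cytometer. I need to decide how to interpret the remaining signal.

I can read retained fluorescence as protection from cleavage. With living NK cells or macrophages in a tumour, I would hesitate, because altered synthesis and internalisation may lower CD16a despite blocked shedding, and I would turn to blood NK cells. Here the receptor sits on beads, which neither make nor internalise it. I will therefore gate single beads, confirm that fluid with isotype lowers median fluorescence relative to buffer, and test whether the blocker prevents that drop. A protease inhibitor control will confirm that the loss reflects cleavage.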